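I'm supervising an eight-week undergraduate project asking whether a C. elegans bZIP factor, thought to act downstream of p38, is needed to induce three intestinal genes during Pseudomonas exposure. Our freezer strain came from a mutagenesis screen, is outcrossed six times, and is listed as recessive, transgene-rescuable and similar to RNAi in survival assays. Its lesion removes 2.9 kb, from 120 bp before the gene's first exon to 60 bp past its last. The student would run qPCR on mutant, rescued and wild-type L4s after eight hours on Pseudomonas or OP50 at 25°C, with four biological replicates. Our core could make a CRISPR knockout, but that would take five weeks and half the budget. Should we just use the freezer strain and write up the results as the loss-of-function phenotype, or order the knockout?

My first concern with a screen allele would be residual function, which could preserve induction and make the factor look dispensable. But this deletion runs from before the first exon to beyond the last. No coding sequence remains to make a truncated protein or an alternative isoform, so CRISPR could not give a more complete null.

Could lost induction come from something other than this gene? Six outcrosses may leave linked mutations, and the deletion could remove a neighbor's regulatory element or something within an intron. However, it extends only 120 and 60 bp beyond the gene, and both rescue and RNAi point to the factor itself. Those records need not carry over from survival to transcription, but the student is already testing the rescued strain in the qPCR. A CRISPR deletion of the same region would also share any local effects.

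The qPCR reports transcript abundance in whole worms, so sick or developmentally delayed animals could look poorly induced. Here the animals are compared as L4s, and eight hours is well before substantial death in a standard slow-killing assay. The OP50 samples separate a lower baseline from a failure to respond. Any general sickness caused by losing the factor would appear in a new knockout too.

I find nothing that justifies five of the eight weeks and half the budget, and I'm confident the existing allele is a null. Use the freezer strain, run the four replicates as planned, and write up the induction changes that the transgene restores as the loss-of-function phenotype.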